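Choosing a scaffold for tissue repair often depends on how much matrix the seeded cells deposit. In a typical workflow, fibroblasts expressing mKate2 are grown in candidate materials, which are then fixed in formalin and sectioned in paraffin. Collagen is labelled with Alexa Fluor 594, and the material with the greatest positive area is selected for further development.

Such a ranking may reward cell abundance. The native fluorescence of mKate2 can withstand fixation, wax embedding and dewaxing, requiring neither retrieval nor immunostaining. Through Texas Red filters, expressing cells then join the collagen signal and enlarge its apparent area.

Before ranking, image DAPI-only sections of each material seeded with labelled or unlabelled cells, keeping settings identical. Additional signal in labelled cells shows that the channel is occupied. In that case, detect collagen on fresh sections with Alexa Fluor 647, verify that the controls are essentially blank there, and rank those measurements.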